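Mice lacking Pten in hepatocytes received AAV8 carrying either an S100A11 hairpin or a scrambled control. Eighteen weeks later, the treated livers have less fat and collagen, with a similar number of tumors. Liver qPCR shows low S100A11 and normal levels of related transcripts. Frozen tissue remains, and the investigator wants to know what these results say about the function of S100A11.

Crediting S100A11 alone could overstate its role in fibrosis and miss tumor protection. Protein abundance depends on translation and turnover as well as mRNA, and prolonged S100A11 knockdown can lower S100A10 protein unseen by qPCR or brief cultures. Outcomes may therefore reflect two losses, the second reducing fibrosis and promoting fatty liver tumors.

It follows that you must blot these livers and calculate R = normalized S100A10 in treated mice / normalized S100A10 in controls. Depletion may not occur everywhere. If R is reliably below one, add an S100A10-only knockdown group, because labs disagree on which way that loss moves steatosis.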